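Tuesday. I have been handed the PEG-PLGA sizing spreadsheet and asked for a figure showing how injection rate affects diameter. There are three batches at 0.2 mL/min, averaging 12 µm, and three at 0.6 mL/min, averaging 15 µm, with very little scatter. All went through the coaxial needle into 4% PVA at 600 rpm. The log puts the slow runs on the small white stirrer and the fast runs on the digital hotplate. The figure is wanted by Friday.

A quick bar chart would credit injection rate with a 25% increase that might belong to the stirrer. Changing models can move diameter by something like a third even when the settings match.

Could I argue it away? By 1/rpm scaling, the hotplate would need to turn at 480 rpm, which I find hard to believe. But that estimate doesn't measure the agitation in the beaker. The low scatter is no help either, since each trio shares one machine's bias. I can't even assume a direction, because the evidence on stirrer types is too sparse.

So I need three fast batches on the white stirrer and, ideally, three slow ones on the hotplate. I'll keep the beaker, bar and needle unchanged and count at least 200 particles per condition. With both sets, I'll fit log(batch mean diameter) = rate + stirrer + interaction and see whether the rate effect survives on each machine.

If Friday comes first, my caption will give the sizes and say that rate and stirrer both changed.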